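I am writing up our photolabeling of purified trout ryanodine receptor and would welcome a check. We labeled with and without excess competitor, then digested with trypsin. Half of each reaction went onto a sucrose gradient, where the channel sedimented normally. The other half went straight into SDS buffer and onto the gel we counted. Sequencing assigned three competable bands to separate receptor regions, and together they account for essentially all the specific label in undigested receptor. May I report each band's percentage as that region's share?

Such percentages come from whichever fragments reach the counting gel. When that gel is loaded from a gradient peak, a nicked channel may have left a labeled domain in the upper fractions while barely changing speed, and the retained regions then look too important. Your counted samples went directly from digestion into SDS buffer. Any loosened domain is therefore still in the lane, as your recovery also indicates, and you can use the ordinary calculation.

For each band, subtract the counts with competitor from the counts without it, after matching the amounts loaded. Divide that difference by the sum of the three differences and multiply by 100. No correction or search through the gradient is needed, since it supplied none of these counts.

Place the bands on the receptor using their sequenced starts, and mark any ends estimated from mobility as approximate. Call the results shares of specific photolabel. They depend partly on crosslinking efficiency, and all three regions could contribute to a single pocket.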